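When screening random parameter sets in the von Dassow segment polarity model, it is natural to seed the wg and en stripes and start everything else at zero. That start misses most parameter sets that can form the pattern. Embryos express ci and ptc before en, and starting their subnetwork at steady state outside the en stripe, with WG pools also equilibrated, gives about six times as many successes.

The rescued sets fail from the zero start because of their starting values. A possible but unproven explanation is that large early concentration swings carry cells to another stable pattern, although the gain could instead come from placing the repressor CN where en must stay off.

Build the start separately for every parameter set.

1. With EN and HH at zero, solve the five steady-state equations for ci, CI, CN, ptc and PTC.
2. Assign those values to every cell outside the en stripe, including wg cells. Keep them at zero inside it.
3. In each four-cell repeat, set wg to 1 in one cell, and en and EN to 1 in its posterior neighbor.
4. Start intracellular and extracellular WG at their transport and decay steady state, calculated for that wg pattern. This step seems to contribute little, though that is less certain. Leave everything else at zero.

Four approximate bistability rules work for identifying promising sets: at steady state, intracellular WG must exceed the half-maximal constant for wg autoactivation in the wg cell and stay below it in its neighbor, extracellular WG reaching the en cell must exceed the constant for en activation, and CN in cells lacking EN must exceed the constant for en repression. If many sets pass yet fail in simulation, suspect the start.

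The rescue is partial. Expect fewer than one in ten passing sets to pattern from zeros, and about four in ten from the steady-state start. Whether fixed nonzero levels in the same cells would do as well isn't established.

These sizes apply to four-cell patterning in this model and may differ with other equations or sampling ranges. A rewired variant, where slp represses en, patterns well from a fixed start that seeds slp but not ci. In similar networks, still begin with the per-set solve for regulators that expression data show are already present, without assuming that embryos actually reach that steady state. Zero remains right for species that are truly absent.

Before rejecting a parameter set as unable to form the pattern, start its already-expressed regulators at steady state in the cells that express them.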